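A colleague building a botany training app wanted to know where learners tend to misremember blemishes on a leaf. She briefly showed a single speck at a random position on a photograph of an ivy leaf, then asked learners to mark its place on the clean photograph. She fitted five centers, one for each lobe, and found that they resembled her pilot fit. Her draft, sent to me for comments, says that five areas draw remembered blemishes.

Each mark combines a noisy memory with a small bias related to the picture's structure. After one reproduction, that bias is hard to see, and a five-center model supplies five centers regardless. Agreement with the pilot cannot validate a number imposed on both. Shifting the centers to the lobe tips would still overlook any additional peaks or bands along the margin.

I recommended mapping the complete density through serial reproduction. She should begin with around 500 random specks, allow one second each for viewing and delay, and reposition the photograph for the answer. Each answer becomes a fresh learner's speck, for about 20 generations or until the pattern holds steady. Gaussian smoothing at about 0.04 of image size suits a photograph.

She should describe stronger and weaker regions, accepting only peaks that withstand halving the chains and changing the smoothing. Calling them attractors also requires nearby errors to align beyond chance. Any total belongs with its exposure time and kernel width. Meanwhile, her draft should say that five was assumed and may be too few.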